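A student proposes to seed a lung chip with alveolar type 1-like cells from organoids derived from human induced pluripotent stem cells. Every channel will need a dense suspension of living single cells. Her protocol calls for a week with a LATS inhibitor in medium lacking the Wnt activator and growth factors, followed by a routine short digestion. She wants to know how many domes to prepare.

**What would limit her supply?** In adult human organoids, this protocol gives poor growth and vacuolated structures that can be difficult to separate unharmed.

**What should she try instead?** She should add the inhibitor to complete medium. Adult cultures then keep growing and express AGER, yielding a mixed, chiefly transitional suspension. Her stem-cell-derived line may follow suit, which staining one spare dome will reveal.

**How many domes does she need?** She should monitor a trial digestion, allowing 30 minutes, then divide the number of AGER-positive cells required by the live AGER-positive count per dome.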